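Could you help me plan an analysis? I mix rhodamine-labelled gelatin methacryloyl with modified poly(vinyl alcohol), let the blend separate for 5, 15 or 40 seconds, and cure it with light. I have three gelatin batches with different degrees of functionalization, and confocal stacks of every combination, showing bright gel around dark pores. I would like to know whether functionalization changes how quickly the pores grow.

Each stack captures a coarsening blend at the moment of curing, when droplets of labelled gelatin may be stranded inside pores. A distance transform treats these as walls, so even a tiny central droplet halves the inscribed diameter despite perfect segmentation. If only one batch traps droplets, it will seem to coarsen more slowly.

Look inside the pores of every batch, starting at 40 seconds. Correct for dimming with depth, segment, and save that mask for phase fractions. Label the gelatin's connected components in 3D, since real struts resemble islands in single slices. In a copy, turn fully surrounded islands into pore space and record their volume fraction, judging those at the stack edge by eye. Calculate calibrated mean local thickness from both masks and plot it against time. A gap between batches that closes after filling came from droplets.

Filling rests on geometry and has little experimental backing, so check it against manual wall-to-wall widths in stacks with and without droplets. If pores outgrow your stacks, image deeper or use in-plane widths throughout.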